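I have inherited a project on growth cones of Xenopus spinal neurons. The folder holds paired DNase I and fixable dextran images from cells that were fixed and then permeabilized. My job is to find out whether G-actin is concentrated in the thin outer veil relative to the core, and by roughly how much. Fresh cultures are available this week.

The natural first move is to calculate R = DNase I/dextran and take veil over core. That handles thickness, but I would be counting probe on pointed ends and mitochondria as monomer. I might blame the filament-rich veil, yet the core is probably more inflated, since its mitochondria bind probe and displace dextran. That would hide some enrichment. The evidence is slim and from another species, so I need my own measurement.

I will split sister cultures, aiming for a dozen cones each, and repeat on later platings. Half get fixed first. Half get 3–5 minutes of live extraction, one wash, and then fixative. My buffer will be 100 mM PIPES at pH 6.9 with 1% Triton X-100, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and phalloidin and taxol at 10 µM each, osmotically matched.

After staining at 5 µg/mL and imaging identically, I will divide extracted by fixed-first mean DNase I intensity in each region, with background removed and no dextran division. Those fractions go beside my enrichment values to show which way they err.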